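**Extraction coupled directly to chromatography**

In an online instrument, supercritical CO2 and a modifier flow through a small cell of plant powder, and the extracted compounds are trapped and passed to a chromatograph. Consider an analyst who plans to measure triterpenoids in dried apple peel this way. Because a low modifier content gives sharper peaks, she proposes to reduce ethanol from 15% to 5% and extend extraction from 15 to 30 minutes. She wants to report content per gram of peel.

A hasty result could mistake incomplete extraction for a low content in the peel. Less modifier or a lower temperature can reduce the level at which yield from plant material plateaus, as both do for faradiol esters in marigold flowers. Connecting the cell to a chromatograph does not alter this, and a sharp peak says nothing about what remains in the powder.

Results differ between laboratories, however, and weaker conditions sometimes go on extracting until they nearly match stronger ones. The proposed method must therefore be judged from its own cumulative curve.

1. Calibrate each analyte across the range expected in both early and late fractions. Light-scattering detectors respond nonlinearly, so their raw peak areas cannot simply be added.

2. Pack cells with equal masses of the same powder. Hold pressure and total flow constant so that the comparison reflects the modifier.

3. Extract one cell with 5% ethanol in six successive five-minute periods, analysing the trapped material after each. Keep pauses short and uniform, since soaking adds contact time.

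4. Repeat with a fresh cell at 15% ethanol, using standards to account for any difference in trapping.

5. Convert each peak to mass, add the masses in order, and divide by the mass of peel. Plot these totals against extraction time.

6. Inspect the end of the 5% curve. This is the decisive step, because the time at which the stronger extraction finishes does not show when the weaker one will. A continuing rise represents yield to be weighed against instrument time and solvent.

7. If the curve flattens low, re-extract that cell at 15% ethanol to test for material left behind. When adjusting the method, vary modifier and temperature together, since the effect of each depends on the other.

The analyst should adopt the 30-minute method only if its total matches the stronger method's within the assay's required accuracy. Otherwise, she should keep the stronger extraction, stop where its curve flattens, and improve peak shape at the trapping stage.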